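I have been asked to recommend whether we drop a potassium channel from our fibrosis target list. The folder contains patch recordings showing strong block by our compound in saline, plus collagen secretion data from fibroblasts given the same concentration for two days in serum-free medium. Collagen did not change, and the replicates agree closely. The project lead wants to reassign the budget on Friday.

I will recommend deferring the decision until we measure block in the fibroblast medium. Blockers can lose much of their effect there within minutes, even without serum, so we may never have inhibited this channel. I need medium incubated with cells and drug for two days, applied under voltage clamp and compared with matching drug-free medium. If block remains strong, the collagen result counts against the target. If it is weak, we should find a dose that still blocks after incubation and repeat with specificity controls. Tight replicates cannot distinguish those possibilities.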